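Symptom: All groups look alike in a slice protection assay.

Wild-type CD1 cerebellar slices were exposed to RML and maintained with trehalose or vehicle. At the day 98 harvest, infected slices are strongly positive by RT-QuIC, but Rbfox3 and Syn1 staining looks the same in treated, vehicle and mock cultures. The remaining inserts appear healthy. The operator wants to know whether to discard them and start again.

Likely cause: The harvest came before measurable degeneration. As in living mice, damage trails prion accumulation by a long way. Expect seeding to flatten at roughly eleven weeks and neuronal markers to decline from roughly twenty.

Remedy: Continue feeding and dosing, since sound cultures can reach 24 weeks. Divide the remaining inserts between days 140 and 168, with the latter as the primary comparison. These dates are not firmly established, so verify that vehicle-treated infected slices stain less than same-age mocks. If they do not, record the assay as inconclusive.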